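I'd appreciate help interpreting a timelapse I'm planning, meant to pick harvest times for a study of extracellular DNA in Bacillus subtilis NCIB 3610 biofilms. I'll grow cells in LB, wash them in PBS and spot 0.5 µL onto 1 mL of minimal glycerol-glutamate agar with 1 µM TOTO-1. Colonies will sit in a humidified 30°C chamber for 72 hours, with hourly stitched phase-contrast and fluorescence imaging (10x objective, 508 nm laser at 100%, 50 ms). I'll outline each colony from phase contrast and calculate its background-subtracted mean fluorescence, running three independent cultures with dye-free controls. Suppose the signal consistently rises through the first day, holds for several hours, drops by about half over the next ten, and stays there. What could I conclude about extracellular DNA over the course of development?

TOTO-1 is largely excluded by intact cells and becomes bright when it intercalates into double-stranded DNA. It therefore reports accessible DNA, including that in dead cells, and loses fluorescence when that DNA is digested.

Bleaching would also lower the signal, and 100% laser power sounds harsh. However, each field receives only about 3.6 seconds of light over the whole run, through a low-power objective, and just half a second during the decline. If ten exposures could halve the signal, the thirty or more that follow should keep eroding it unless it were replenished. A delayed drop that then stops, under such brief and unchanging illumination, makes bleaching an unlikely explanation.

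You could reasonably conclude that accessible extracellular DNA accumulates during the first day, then undergoes a net decrease per unit colony area within a defined developmental window, leaving a persistent pool. Secreted nucleases are a good candidate, although imaging alone does not identify the mechanism, and half the fluorescence need not mean exactly half the DNA. Following fixed regions in the same images will show where the loss begins and distinguish it from expansion of a dim colony edge.

I would harvest during the rise, at the peak, midway through the fall and on the final plateau, at roughly 12, 26, 34 and 48 hours, adjusted to your actual curves.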